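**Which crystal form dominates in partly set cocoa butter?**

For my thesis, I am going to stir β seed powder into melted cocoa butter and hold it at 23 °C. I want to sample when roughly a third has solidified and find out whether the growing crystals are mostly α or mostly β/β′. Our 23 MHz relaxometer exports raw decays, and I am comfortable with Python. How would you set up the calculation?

**Best answer**

At that solids level, the familiar three-component fit can give you the wrong winner. It uses a Gaussian for α, one fixed sinc for β/β′ and a liquid term. On cocoa butter rich in β/β′, it credits α with around a fifth of the signal although diffraction shows no such α. You cannot afford that when only a third of the sample is solid.

Use a restricted distribution fit, which gets rid of most of the surplus. Set the instrument to capture about 100 µs of free induction decay and continue with a CPMG train until the liquid has decayed. Put all times in microseconds, then make a matrix with these columns:

| Class | Function | Grid |
|---|---|---|
| α | exp[−½(t/T)²] | 20 linear T values, 11–13 µs |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | 40 linear A values, 0.145–0.190 µs⁻¹ |
| β/β′ | exp(−t/T) | 100 logarithmic T values, 17–45 µs |
| Semisolid | exp(−t/T) | 100 logarithmic T values, 50 µs–2 ms |
| Liquid | exp(−t/T) | 100 logarithmic T values, 2 ms–1.2 s |

Pass the matrix and the full decay to `scipy.optimize.nnls`, so that only non-negative amplitudes are fitted. NumPy's sinc includes a factor of π, so write `np.sinc(A*t/np.pi)`. To choose B, start near 0.06 µs⁻¹, minimise the residual on your own data and keep that value for all final fits.

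Add up the coefficients by class, combining the two β/β′ rows, and divide by the sum of all coefficients. Then compare α with β/β′.

The answer is semi-quantitative, and the method's advantage rests on a single butter and a single 23 MHz instrument at 0–25 °C. Should your sample turn out α-rich, it does no better than the simple fit: both put about a fifth of the signal in β/β′ when only α is present. Name the dominant form from the distribution fit, and back up your central thesis claim with diffraction.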